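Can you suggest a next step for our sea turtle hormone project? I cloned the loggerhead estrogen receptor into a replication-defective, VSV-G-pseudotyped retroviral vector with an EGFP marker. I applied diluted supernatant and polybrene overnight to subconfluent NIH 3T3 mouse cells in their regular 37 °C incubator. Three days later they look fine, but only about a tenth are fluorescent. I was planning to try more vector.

Go ahead and increase the vector dose, keeping the incubator as it is. A separate infection temperature matters when the recipients are reptile cells grown near 26 °C, where mammalian vectors work poorly and 12–20 hours at 37 °C helps. Only your insert comes from a turtle, and your mouse cells already provide that warmth. At biosafety level 2, test a twofold series of supernatant doses with polybrene held constant. Change the medium next morning, count on day three, and use the lowest dose that gives enough healthy fluorescent cells.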